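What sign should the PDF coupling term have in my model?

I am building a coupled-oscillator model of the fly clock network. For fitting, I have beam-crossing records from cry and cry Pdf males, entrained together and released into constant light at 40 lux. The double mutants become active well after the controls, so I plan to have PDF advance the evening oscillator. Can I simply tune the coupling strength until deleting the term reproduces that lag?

Those records cannot fix the sign yet. Flies lacking CRY still see, and without PDF their activity phase depends on brightness. A lag of several hours in dim light can become a lead in bright light while cry controls hardly move. You could be building your lamp setting into the model.

Record about 30 flies per genotype at each of 30, 300 and 1,000 lux, measured at the tubes, with matching entrainment and temperature. Take each fly's fitted cosine peak on day two, before the rhythms fade. At each level, subtract the control circular mean from the mutant one and wrap it as ((difference + 12) mod 24) − 12. Bootstrap flies to test whether that gap varies with brightness, then repeat the series. If the sign changes, a fixed advancing term cannot describe your data.

Keep recording through day nine for rhythmicity and period, since the mutants' shorter period contributes drift. Also, activity need not track the oscillator you are modeling. Check PER amplitude and localization in the evening neurons before equating them.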